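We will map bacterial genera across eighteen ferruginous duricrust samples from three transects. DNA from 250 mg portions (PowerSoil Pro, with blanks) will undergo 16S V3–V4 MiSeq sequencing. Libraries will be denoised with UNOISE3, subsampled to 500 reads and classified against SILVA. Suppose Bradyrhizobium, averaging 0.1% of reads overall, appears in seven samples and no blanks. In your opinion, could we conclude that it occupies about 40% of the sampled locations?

I first wonder what the extraction adds or removes. Bradyrhizobium is a familiar reagent contaminant, but it is also a plausible resident, and clean blanks count against contamination, provided I inspect them before subsampling. Iron oxides also bind released DNA, so a 250 mg portion may yield few templates and lose rare genera. I can't size that loss without yields or a spike-in, but I may not need it to explain the absences.

Subsampling is meant to equalize effort, yet it also sets the detection limit. At 0.1% of 500 reads, I expect half a read per sample. If the genus were present everywhere at that abundance, my chance of seeing it in any one sample would be 1 − 0.999^500, or about 39%. Across eighteen samples, that predicts seven detections, exactly the result supposed. The whole observation amounts to about nine reads.

So I wouldn't conclude 40% occupancy. The result is just what presence at every location would produce, although it doesn't prove that either. I would report detection in seven of eighteen samples at 500 reads. To estimate occupancy, I would model detection using the full libraries, use targeted qPCR, or sequence deeper. Roughly 3,000 reads per sample gives 95% detection at 0.1%, given enough template.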